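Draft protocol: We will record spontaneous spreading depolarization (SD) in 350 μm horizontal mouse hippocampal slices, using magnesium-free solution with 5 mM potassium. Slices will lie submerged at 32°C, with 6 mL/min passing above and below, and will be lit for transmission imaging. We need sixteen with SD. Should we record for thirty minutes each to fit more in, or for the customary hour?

Comments: Either schedule relies on an untriggered event turning up often enough. Such expectations fail when they are imported from a different tissue or apparatus. In this solution, submerged rat slices mostly give seizure-like events and almost no SD, while mouse slices with flow above only give SD about one time in five.

That error requires a mismatch, and the draft has none. Mouse slices with two-sided flow are the very preparation that gives SD about four times in five. That yield takes an hour, with first events at around 35 minutes, so keep the customary schedule.

1. Prepare about twenty slices as drafted.
2. Place the DC electrode in CA3.
3. Record and image for sixty minutes.
4. Score SD by a shift near −3 mV and a wave travelling at 3–4 mm/min.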